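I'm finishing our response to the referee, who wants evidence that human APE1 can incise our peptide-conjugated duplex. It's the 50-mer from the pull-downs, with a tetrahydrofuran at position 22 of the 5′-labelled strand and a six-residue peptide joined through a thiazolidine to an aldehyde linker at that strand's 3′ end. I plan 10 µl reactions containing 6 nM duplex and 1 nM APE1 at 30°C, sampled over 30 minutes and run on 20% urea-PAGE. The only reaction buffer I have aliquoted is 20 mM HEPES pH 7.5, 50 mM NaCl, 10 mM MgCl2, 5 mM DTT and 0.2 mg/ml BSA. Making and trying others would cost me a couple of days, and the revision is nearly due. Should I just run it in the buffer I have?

The buffer looks right for APE1, which needs magnesium and works well near pH 7.5 in modest salt. Although 10 mM MgCl2 may not be optimal, the referee is asking whether incision happens, and the BSA should keep 1 nM enzyme off the tube walls.

What could happen to the conjugate once it is in that buffer? Thiazolidine formation is reversible, so I wonder whether 5 mM DTT could release the peptide and leave me assaying plain DNA. But there is no disulfide to reduce, and the exchange I would worry about is favoured by acid or aldehyde traps such as methoxyamine. Substantial loss in 30 minutes at pH 7.5 and 30°C seems unlikely. The tetrahydrofuran cannot undergo the β-elimination of a natural abasic site, so the peptide's amines shouldn't produce a false incision either.

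Next the enzyme binds. The lesion is 28 nucleotides from the modified end, well clear of a six-residue peptide, and a 50-mer will stay annealed at 30°C. Cutting just 5′ of position 22 gives a labelled 21-mer. APE1's exonuclease could trim that product, but it is much slower than incision and wouldn't obscure the result. With only six turnovers required, the reaction may be largely over by the first sample, which still answers the referee.

On the gel, the peptide leaves with the unlabelled fragment, so the 21-mer looks the same whether or not its parent was conjugated. That would matter if much of the stock lacked peptide. However, the conjugate should run more slowly than the bare 50-mer, so I can watch that band itself being consumed, and changing buffer would not improve that evidence.

I'm confident the buffer is suitable, and I'll run the assay in it now. I'll include a no-enzyme sample incubated for the full 30 minutes, loaded beside unconjugated 50-mer, to show that the peptide stays attached and that cleavage requires APE1.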